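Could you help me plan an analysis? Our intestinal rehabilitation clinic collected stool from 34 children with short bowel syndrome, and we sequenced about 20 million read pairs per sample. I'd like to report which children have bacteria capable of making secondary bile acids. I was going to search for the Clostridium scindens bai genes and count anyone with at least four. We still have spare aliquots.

Change the scoring first. Children with almost no secondary bile acids can pass your cutoff on baiA, baiB, baiCD, baiF and baiH, probably because nonproducers carry homologs.

1. Widen your references for all eight proteins to include Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, with homologs as decoys. C. scindens alone misses major carriers, and looser matching invites unrelated baiE-like hits.
2. Require two independent fragments per gene, initially at 80% identity across 30 residues, and tabulate each gene by child.
3. Report a positive when baiE comes with baiG or baiI. The common five should be present but cannot substitute.
4. Report a negative when all three are missing.
5. Review alignments for other patterns, letting baiE settle forced calls. Production is possible without baiG or baiI.

At your depth, a carrier at 0.1% with a 3.5 Mb genome yields only about three baiE fragments, so rare carriers can escape detection. These criteria rest on thin evidence, so use the spare aliquots to check that positives contain substantial deoxycholic and lithocholic acids.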